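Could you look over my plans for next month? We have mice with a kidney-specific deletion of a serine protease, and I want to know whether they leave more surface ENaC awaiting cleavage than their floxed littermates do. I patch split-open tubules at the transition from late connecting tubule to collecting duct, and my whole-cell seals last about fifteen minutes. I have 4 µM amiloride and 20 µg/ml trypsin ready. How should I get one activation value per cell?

Most people would add trypsin, wait for the current to settle, and divide by baseline. However, the response usually peaks within 3–5 minutes and then falls, so waiting loses signal. Your segment also gains current spontaneously, and the weak responders you would wait longest for would collect the most drift.

Let the clock decide instead. Wash amiloride out and back in every two minutes for the whole recording, checking that washout is complete. In each cycle, take ΔI as the current just before reapplication minus the blocked current. Keep 2 µg/ml soybean trypsin inhibitor in all trypsin-free solutions.

Record two baseline cycles, the second at −1 minute, and introduce trypsin into both solutions at zero. Calculate R = ΔI(+3)/ΔI(−1), and continue past five minutes to see the response's shape.

For each genotype, give separate cells a mock exchange on that schedule. Your activation value is the treated cell's R minus the mean mock R for its genotype. The timings reflect one laboratory's experience, so pilot them and make any change for all groups beforehand.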